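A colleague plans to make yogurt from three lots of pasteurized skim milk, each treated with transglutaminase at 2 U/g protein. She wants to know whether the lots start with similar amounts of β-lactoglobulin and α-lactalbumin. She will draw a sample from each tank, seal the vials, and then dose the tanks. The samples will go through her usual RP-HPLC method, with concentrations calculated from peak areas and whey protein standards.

Her plan is sound. Whey peak areas become misleading once pasteurized skim milk has been treated with a transglutaminase preparation, because they can grow even as the monomer bands fade on non-reducing SDS-PAGE. A claim about treated milk would therefore need a gel with an identically heated enzyme-free control.

Her vials, however, will be sealed before the tanks are dosed. They will hold ordinary skim milk, with neither the preparation nor its reaction products, and RP-HPLC suits that material. She should integrate the peaks, apply her calibration and compare the three lots as planned.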